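Can an instrument create the finding it reports? Paired pipette recordings in rat hippocampal slices can reveal far fewer connections than optical methods do. The pipettes possibly spill nucleotides that quiet synapses on approach, making the circuit seem sparsely wired.

The error can also run upward. Heavy expression of a slow calcium indicator makes mouse dentate neurons more excitable, and their growing activity could be mistaken for learning. The mechanisms differ, but each tool's effect gets credited to the tissue.

**Exercise**

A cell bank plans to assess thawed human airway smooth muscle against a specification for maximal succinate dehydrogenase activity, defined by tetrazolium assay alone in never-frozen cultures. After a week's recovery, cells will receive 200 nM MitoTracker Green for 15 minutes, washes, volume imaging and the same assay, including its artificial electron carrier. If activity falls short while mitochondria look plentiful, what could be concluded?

**Solution**

The tested cells undergo an extra act of observation, and whatever contacts a functioning structure may reset its output. Like the pipette or indicator, the stain reaches its target ahead of the result. A shortfall could therefore reflect freezing, staining or both, and the bank might discard sound stock.

This dose of MitoTracker Green can itself reduce the enzyme's maximal rate, even with thorough washing and an artificial carrier. Thiol binding is a possible, unproven explanation. Assay 20–30 unstained cells from the same thaw before judging it. If they meet the specification, the stock passes. Where volume and activity must come from one cell, label both thawed and reference cultures with matrix-targeted GFP for 24 hours. It has no detected effect on activity, but its volume densities run above MitoTracker Red's, so establish any volume specification with GFP too.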